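An immunologist using LysM-EGFP mice expects neutrophils to glow brightly and monocytes moderately. That holds in health, but in spleens with established Listeria infection, the two white cell types look much alike, and sorting by brightness confuses them.

A microbiologist similarly trusts one PCR pattern to indicate Listeria serotype 1/2b. Yet some other serotypes include strains that have gained or lost marker genes and give identical bands. The mechanisms differ, but each identifier stops being exclusive outside its original survey.

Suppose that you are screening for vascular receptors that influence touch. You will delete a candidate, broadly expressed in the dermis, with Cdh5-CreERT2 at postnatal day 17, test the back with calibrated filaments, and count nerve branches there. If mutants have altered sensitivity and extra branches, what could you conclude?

Once again, a single sign stands for an identity.

| Identifier | Intended | Also selected |
|---|---|---|
| Brightness | Neutrophils | Monocytes |
| PCR pattern | 1/2b | Some 4b and 1/2a strains |
| Cdh5-CreERT2 | Endothelium | Perineurium, the nerve sheath |

Calling the result vascular would overcredit vessels. Skin perineurial cells express VE-cadherin and undergo recombination, and receptor loss in them can change branching. Conclude only that the gene is required in Cdh5-expressing cells.

Because these cells are altered as well as labeled, reclassifying them isn't enough. Repeat the deletion with Krt19-CreERT, which reaches perineurium but not skin vessels. Compare branching in reporter-positive nerves at matched hair cycle stages, and check the follicles, which also recombine. To claim an endothelial role, use a driver confirmed to miss the sheath.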